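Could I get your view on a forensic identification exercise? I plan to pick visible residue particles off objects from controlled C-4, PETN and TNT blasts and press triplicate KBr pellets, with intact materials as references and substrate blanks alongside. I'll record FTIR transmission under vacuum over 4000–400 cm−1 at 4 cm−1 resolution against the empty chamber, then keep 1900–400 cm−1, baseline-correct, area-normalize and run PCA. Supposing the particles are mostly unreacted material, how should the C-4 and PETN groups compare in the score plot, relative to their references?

Mostly unreacted particles should give much the same spectra as their starting materials, so I'd expect two groups, each near its own reference. C-4 is mainly RDX, a nitramine, while PETN is a nitrate ester.

Could their shared nitro groups make them overlap? Their symmetric stretches are close, but PETN's asymmetric stretch lies near 1650 cm−1, against roughly 1530–1600 cm−1 for RDX, and their fingerprint patterns differ considerably. Your window keeps all of that. Soot, substrate and uneven pellet loading could shift the scores, but baseline correction and normalization remove much of the background and loading variation. Contaminant bands would have to rival the main bands to merge the groups, which is unlikely in mostly unreacted particles, and your blanks would identify substrate contributions. TNT may dominate one component, so the clearest separation needn't lie along PC1.

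The obvious reading holds. C-4 and PETN residues should form separate clusters, each close to or overlapping its intact reference, probably with somewhat more scatter than the references show.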